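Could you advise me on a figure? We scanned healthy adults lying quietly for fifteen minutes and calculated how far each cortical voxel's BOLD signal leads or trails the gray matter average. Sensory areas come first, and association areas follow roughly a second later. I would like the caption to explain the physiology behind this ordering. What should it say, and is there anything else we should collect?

Write "most likely reflecting regional differences in hemodynamic response timing." Blood transit is the tempting explanation, but arrival spans only around half a second, whereas vessels' responses vary by seconds. Network signals share these delays, so removing the global signal is unlikely to erase them.

Reports conflict, so verify this yourself. Collect wide-field checkerboard runs, 6 seconds on and 24 off, and time each activated voxel against that region's average. Center this map and your resting map, then correlate them. A match shows that your visual ordering can arise without anything traveling.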